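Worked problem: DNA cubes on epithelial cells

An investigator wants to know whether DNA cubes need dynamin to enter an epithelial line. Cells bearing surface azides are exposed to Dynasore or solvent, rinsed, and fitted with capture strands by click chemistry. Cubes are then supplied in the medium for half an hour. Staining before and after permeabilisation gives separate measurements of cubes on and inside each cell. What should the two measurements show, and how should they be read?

A hasty answer has cubes piling up outside and credits the whole internal decrease to blocked entry. Both claims assume that attachment is unaffected. Yet cells pretreated with an inhibitor can bind fewer particles, even with covalent anchors. Nor is there a fixed total to divide between outside and inside, since the medium keeps supplying cubes. The better prediction is that both measurements decline.

Divide each background-corrected signal per cell by its solvent control, calling the surface ratio S and the internal ratio I. When the two are close, poor attachment may explain everything. When I is much smaller, entry itself is probably impaired. The quotient I/S is only approximate, because uptake does not scale directly with binding. For a firmer test, titrate cubes on solvent-treated cells and ask whether drugged cells internalise less at matching surface signal.

This expectation rests on one cell type and particle shape, so the surface change must be measured for cubes. Particles bound before the drug is given may still accumulate outside.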